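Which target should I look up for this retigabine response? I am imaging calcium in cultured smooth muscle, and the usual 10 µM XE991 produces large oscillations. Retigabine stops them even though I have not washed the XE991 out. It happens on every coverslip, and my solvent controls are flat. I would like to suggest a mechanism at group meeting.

**Best answer:** Start with Kv7 itself. Large oscillations can occur with plenty of current still unblocked. If your channels contain Kv7.5, expect around half to survive that dose, so retigabine need only double it to restore baseline, and it can overshoot. Kv7.4 is blocked much harder and scarcely rebounds.

Reports are inconsistent, so test your own cells. Identify the subunits by qPCR, then measure current under voltage clamp before drugs, with XE991, and with both. Go hunting for another target if retigabine still works once you have confirmed that almost no Kv7 current remains.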